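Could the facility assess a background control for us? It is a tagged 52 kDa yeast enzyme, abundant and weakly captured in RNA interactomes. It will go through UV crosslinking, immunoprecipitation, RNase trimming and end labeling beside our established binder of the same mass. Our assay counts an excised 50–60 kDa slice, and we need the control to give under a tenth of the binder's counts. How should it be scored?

Scoring within a preset window always makes us pause, because real positives with unusual properties fall outside it. With a weak interactome hit, a minor form can carry the RNA to another part of the gel, so looking only at the expected mass can wrongly suggest that the protein doesn't bind.

Your enzyme could have such a form. However, you are asking how many counts it contributes to one slice. Anything running outside that slice never enters your assay, and anything inside is counted whatever its identity.

We'll therefore score at the expected position. Send matched cultures, and we'll process them identically, cut 50–60 kDa from each lane and subtract the counter blank. If the enzyme consistently gives under a tenth of the binder's signal, it meets your requirement.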